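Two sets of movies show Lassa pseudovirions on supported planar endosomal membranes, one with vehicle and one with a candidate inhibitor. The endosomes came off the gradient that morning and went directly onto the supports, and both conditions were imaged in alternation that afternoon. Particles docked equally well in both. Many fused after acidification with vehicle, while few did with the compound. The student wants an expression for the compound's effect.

Use the ordinary ratio of fusion efficiencies. If D particles dock and each fuses with probability p, the expected fusion count is F = Dp, so F/D estimates p. A compound blocking a fraction I leaves probability p(1 − I). Therefore I = 1 − (treated F/D) / (vehicle F/D).

Docking without fusion can also arise when endosomes have been frozen at −80 °C and form defective membranes. These went straight from gradient to support, and their vehicle control fused, so storage damage does not apply. The reduction can be read as inhibition.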